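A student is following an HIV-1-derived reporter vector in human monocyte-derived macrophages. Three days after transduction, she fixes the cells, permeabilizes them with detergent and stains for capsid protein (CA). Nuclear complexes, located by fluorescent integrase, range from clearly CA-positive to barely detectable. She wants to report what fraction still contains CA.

Antibodies report only the CA they can reach, and in the nucleus a coat of CPSF6 conceals it.

**Do her positive spots show that the stain is complete?**

No. Macrophages can display some nuclear CA while more stays hidden. Treating live cells with 15 µM PF74 for 1 hour displaces CPSF6 and reveals masked CA.

**How should she choose her protocol?**

Macrophages need their own pilot, because requirements vary. PF74 or methanol is enough in HeLa-derived cells, whereas SupT1 and primary CD4+ T cells need both. She should fix PF74-treated and DMSO-treated cells in 4% formaldehyde for 15 minutes, wash, and give half of each group 10 minutes in ice-cold methanol. She then compares CA in integrase-defined spots, checking that the marker survives, CPSF6 leaves and PF74 does not alter extranuclear CA.

**What might the drug itself change?**

It can open capsids, expose DNA and shift complexes from speckles, so those measurements require untreated cells. She should use the briefest effective exposure and check nuclear spot counts against DMSO, since spot loss is disputed.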